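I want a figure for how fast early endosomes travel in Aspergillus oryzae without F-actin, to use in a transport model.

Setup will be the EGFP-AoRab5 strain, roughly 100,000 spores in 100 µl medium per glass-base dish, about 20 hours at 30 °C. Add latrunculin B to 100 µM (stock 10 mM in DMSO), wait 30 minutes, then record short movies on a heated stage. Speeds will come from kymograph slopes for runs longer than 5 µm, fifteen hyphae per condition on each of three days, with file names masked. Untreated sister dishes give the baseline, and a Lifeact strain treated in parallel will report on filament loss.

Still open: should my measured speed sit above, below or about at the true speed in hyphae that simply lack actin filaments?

Early endosomes in Aspergillus are carried along microtubules by kinesin-3 and dynein, which set the speed of long runs. Latrunculin B sequesters actin monomers and leaves those tracks in place, while the Lifeact strain will show whether the filaments have gone.

Could the solvent itself stall the endosomes, given that the baseline dishes lack it? The hundredfold dilution gives 1% DMSO, which hyphae generally tolerate well, and 30 minutes at that level is very unlikely to slow the motors appreciably.

The measured speed should sit about at the true speed without F-actin, roughly 2 µm per second and close to the untreated value. It can go into the model as the run speed.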